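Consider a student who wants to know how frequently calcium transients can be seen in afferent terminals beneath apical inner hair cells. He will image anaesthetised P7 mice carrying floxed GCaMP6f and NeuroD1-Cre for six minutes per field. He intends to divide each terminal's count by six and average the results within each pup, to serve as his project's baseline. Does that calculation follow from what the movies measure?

Each counted transient begins when a hair cell releases glutamate and calcium rises in an afferent terminal. The indicator converts that rise into light, and the event is scored if it passes the detection criteria.

Let r be the true event rate, p the fraction detected and T the recording time. With negligible false positives, the expected count is N = p × r × T. Thus N/T estimates p × r, the detected rate. Because p is not known, r cannot be recovered separately.

Anything that lowers p or r lowers the baseline. This matters after neonatal AAV9-syn-jGCaMP8f injection, where the product is about a tenth of its transgenic GCaMP6 value, to the limited accuracy that comparing different lines allows. A baseline project using that virus should move to a transgenic reporter.

This student's mice express GCaMP6f through NeuroD1-Cre, so he already has an appropriate preparation. He should divide by six, average within pups as planned, and report detected transients per terminal per minute.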